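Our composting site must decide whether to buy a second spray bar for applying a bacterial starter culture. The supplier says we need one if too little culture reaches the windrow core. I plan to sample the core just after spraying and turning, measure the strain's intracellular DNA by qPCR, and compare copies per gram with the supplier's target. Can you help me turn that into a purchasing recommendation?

Settle extraction first, because poor recovery would resemble poor spraying. Compost lysed whole generally yields less DNA from just-added bacteria than compost whose cells are separated beforehand.

Wash with PBS-EDTA and then trypsin, adding inhibitor afterwards. Collect each supernatant at 500×g, pellet them together at 10,000×g, and bead-beat with the compost solids returned. Other labs' outcomes vary, so keep this only if triplicate native 16S yields exceed those of washed, whole-lysed compost.

Losses remain either way, so also extract compost hand-dosed to the target. Buy the bar if the core falls clearly below that reference.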